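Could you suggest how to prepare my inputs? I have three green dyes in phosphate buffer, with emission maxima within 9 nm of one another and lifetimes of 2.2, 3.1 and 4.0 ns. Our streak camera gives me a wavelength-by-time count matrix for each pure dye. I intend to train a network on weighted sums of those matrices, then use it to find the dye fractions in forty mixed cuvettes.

Scale every wavelength's decay to the same height, and leave out the dim channels. Build your sums first, cut the same noisy spectral edges from all of them, and divide each surviving channel by its maximum. Give your cuvette data exactly that treatment.

With a single factor per matrix, your network could lean on tiny spectral distinctions that may shift in real solutions. It would mistake those shifts for composition, and held-out sums would never warn you. This advice rests on little testing, so pipette a few known mixtures and compare both preparations.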